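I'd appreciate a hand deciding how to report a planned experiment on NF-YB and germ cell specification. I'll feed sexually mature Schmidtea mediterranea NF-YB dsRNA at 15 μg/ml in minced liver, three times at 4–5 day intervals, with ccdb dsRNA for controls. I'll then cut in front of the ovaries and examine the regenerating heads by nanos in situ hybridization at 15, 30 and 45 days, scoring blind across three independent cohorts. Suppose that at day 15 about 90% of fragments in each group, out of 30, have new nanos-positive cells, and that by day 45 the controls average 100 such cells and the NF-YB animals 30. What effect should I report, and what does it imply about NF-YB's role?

Report roughly 70% fewer nanos-positive cells at day 45, with no detectable change in the proportion of fragments that have formed such cells by day 15. This points to a role for NF-YB in maintaining or expanding early germ cells after they have been specified.

Cutting in front of the ovaries removes the existing gonads, so the heads must make their germ cells anew. About 27 of 30 do so in each group, and the deficit appears in how many accumulate. Fading RNAi would not explain that pattern, since it would tend to weaken the late effect. Residual protein could support the early step, however, so write that specification "still occurred after knockdown" rather than that it is independent of NF-YB.

Show cell counts per fragment at all three times, and give the day 45 ratio with a confidence interval from a count model that includes cohort. A rise followed by a fall would indicate loss of nanos-positive cells, whereas a slow rise would fit reduced expansion.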